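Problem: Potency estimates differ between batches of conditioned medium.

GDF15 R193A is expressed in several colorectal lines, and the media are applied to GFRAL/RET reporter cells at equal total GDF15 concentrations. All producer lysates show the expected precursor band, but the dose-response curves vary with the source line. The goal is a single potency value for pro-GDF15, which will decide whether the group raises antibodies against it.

Possible cause: Some batches may contain mature GDF15, whose activity is being assigned to the precursor. Hosts differ in their proteases, and R193A, which resists processing in SW480, still yields mature-sized protein in Caco-2. The essential remedy is to examine medium from every producer line before fitting potency.

1. Search the full precursor, mature domain included, for two arginines separated by two residues. These motifs are only candidates, because folding may bury them. GDF15 has a second one at residues 209–212.

2. Predict fragment masses at 0.11 kDa per residue, adding tags and glycans, and confirm that each retains your epitope. Cleavage at the second motif would remove 16 residues from the mature chain, a shift of under 2 kDa that is easily missed.

3. Express empty vector, wild type and mutant in every producer, including SW480 as a reference. Use a C-terminal tag to distinguish the construct from endogenous GDF15.

4. Blot conditioned medium under reducing conditions. Expect precursor at 35–40 kDa and mature protein at 12–15 kDa; nonreducing gels show dimers instead. Lysates cannot validate the mutant, since even wild type is almost entirely precursor there.

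5. Calculate processed fraction = mature/(mature + precursor), and compare mutant with wild type within each line. Precursor held in the extracellular matrix can inflate this value.

6. Where mature protein persists, try convertase and metalloproteinase inhibitors separately. Test a suspected backup site with a double mutant, checking that it is still secreted, or determine the fragment's N-terminus.

7. Estimate precursor potency only from material with negligible mature protein. Replace the host or construct for other batches before making the antibody decision.

Limits: Evidence for this escape rests on immunoblots of one mutant in one line. The protease is unidentified and use of residues 209–212 is untested, so rely on step 6 to investigate the cause in your cells.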